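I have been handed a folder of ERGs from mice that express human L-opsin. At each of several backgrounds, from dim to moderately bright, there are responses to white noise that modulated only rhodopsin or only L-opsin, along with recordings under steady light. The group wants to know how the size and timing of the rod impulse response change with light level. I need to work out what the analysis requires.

My first job is sorting by polarity. Around 2.5 to 10 photopic cd/m², the rhodopsin trace may be an upside-down cone waveform at almost full size, whose trough I could mistake for rod N1. Before measuring peaks, I'll compare every trace that exceeds noise with the dimmest rod trace and with that background's negated L-opsin trace, keeping the correlation's sign. Only rod-shaped levels go into my amplitude and latency curves. Reversed ones get their own panel, unflipped. Labs differ on this effect, so I must check that these mice actually show it.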